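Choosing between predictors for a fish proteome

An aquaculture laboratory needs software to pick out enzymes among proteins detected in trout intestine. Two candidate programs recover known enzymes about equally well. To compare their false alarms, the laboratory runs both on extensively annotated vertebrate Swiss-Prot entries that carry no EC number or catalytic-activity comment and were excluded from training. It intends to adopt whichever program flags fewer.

This comparison can favor the program that overlooks more enzymes. An extensive record may mention catalysis only in a protein name, family assignment or Gene Ontology term. If enzymes make up a fraction c of the negatives, a program's apparent false-positive rate is (1 − c)f + cs, where f is its rate on true nonenzymes and s is its detection rate on the hidden enzymes. A lower total can reflect either a smaller f or a smaller s. Equal recall on known enzymes does not settle the matter, because mislabeled training examples may have taught one program to ignore the hidden ones.

Begin by assembling the newest names, families, EC and reaction annotations, catalytic Gene Ontology terms, qualifiers and cautions for the entire negative set, including proteins neither program flagged. Where possible, recover retired entries by matching their sequences exactly to archived records.

With both programs' outputs concealed, apply rules in a fixed order. Deal with inhibitors, pseudoenzymes and noncatalytic subunits first, so that a trypsin inhibitor is not mistaken for a protease. Reserve "enzyme" for an explicit EC number, reaction or catalytic term, and use "likely enzyme" for name, family or tentative evidence. Award "nonenzyme" only when a noncatalytic role is recognized and catalytic evidence is absent. Mark thin or conflicting records "uncertain". Read examples from every grade and correct faulty rules.

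The decisive step is to list each grade's size and each program's mean probability and flagged fraction within it. Extra calls on supported nonenzymes probably represent mistakes, whereas extra calls in the enzyme grades may be correct. Report the overall call rate among proteins lacking enzyme annotation, but base the choice on the supported nonenzymes. Repeat the comparison with uncertain proteins added, since the supported group may be unusually easy.

Evidence on how common hidden enzymes are is limited and may not transfer between taxa, so rely on your own grade counts. Grades inferred from homology may also share either program's errors.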